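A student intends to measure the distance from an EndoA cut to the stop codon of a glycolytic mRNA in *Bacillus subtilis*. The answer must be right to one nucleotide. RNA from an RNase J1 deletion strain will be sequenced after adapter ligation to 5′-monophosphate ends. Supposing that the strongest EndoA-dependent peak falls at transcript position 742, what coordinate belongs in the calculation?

Let c be the first nucleotide after the cut. The nuclease EndoA leaves a 5′-hydroxyl there, which cannot ligate, so c yields essentially no reads. In *B. subtilis* without RNase J1, the peak appears at p = c + d, where d is typically two but can be four or more. Thus c = 742 − d has two unknowns, and c must be measured separately.

Use end-enriched RNA sequencing (Rend-seq), with 25 seconds of fragmentation and 15–45-nucleotide fragments. Its cDNA circularization recovers c. Then find the upstream fragment's last nucleotide, u, by Rend-seq with T4 polynucleotide kinase dephosphorylation in cells lacking PNPase, RNase R, RNase PH and YhaM. That end stays at the cut, so require c = u + 1.

"Can I really trust that, and what if I can't get it working?"

Trust an abutting pair for position. A lone Rend-seq peak can be a shifted end, and reveals no chemistry. If the libraries fail, try phosphorylating the RNA before ligation. That fallback is unproven, so verify that it recovers the known first nucleotide after the glmS ribozyme's self-cleavage. Calculate the distance only once c is independently confirmed.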